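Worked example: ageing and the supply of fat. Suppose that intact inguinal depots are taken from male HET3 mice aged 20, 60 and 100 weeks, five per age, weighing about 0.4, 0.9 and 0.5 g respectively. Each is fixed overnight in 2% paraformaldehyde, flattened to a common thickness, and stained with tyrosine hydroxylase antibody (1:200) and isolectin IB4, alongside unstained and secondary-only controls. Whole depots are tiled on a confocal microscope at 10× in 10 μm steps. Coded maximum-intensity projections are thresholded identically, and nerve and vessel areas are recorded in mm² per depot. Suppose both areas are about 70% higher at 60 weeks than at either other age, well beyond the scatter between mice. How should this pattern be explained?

The groups differ in depot size as well as age, and the measurement is a total per depot. Flattening to a common thickness makes each footprint roughly proportional to tissue mass, so the 60-week depots cover about 2.25 times the area of the 20-week depots and 1.8 times that of the 100-week depots. Identical thresholds and coded images do not cancel this difference, because a larger specimen contributes more tiles in which to find nerves and vessels.

To account for the pattern at constant density, the middle-aged depots would need to be only 70% larger, and they exceed that in both comparisons. Setting the 20-week stained area to 1 gives totals of about 1, 1.7 and 1. Dividing by mass gives 2.5, 1.9 and 2.0 units per gram. Supply per gram is therefore about a quarter lower at 60 weeks than at 20, and nearly the same at 60 and 100 weeks.

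Optical differences deserve a brief check, since larger adipocytes and age pigment can change scattering and background. However, the common thickness and staining controls limit these effects, and they are not needed to explain the peak. They matter more for the smaller difference that remains after normalization.

The peak is best explained by the gain and subsequent loss of fat mass, and it does not show that middle-aged fat is more richly innervated or vascularized. The total network may really expand with the depot, but it does not quite keep pace, as would be expected if enlarging adipocytes spread it out. Each mouse's stained areas should be reported as fractions of its imaged tissue area, alongside totals and depot weight. The likely result is a density roughly 20 to 25% lower in both older groups, with adipocyte sizing needed to establish whether supply per cell changes.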